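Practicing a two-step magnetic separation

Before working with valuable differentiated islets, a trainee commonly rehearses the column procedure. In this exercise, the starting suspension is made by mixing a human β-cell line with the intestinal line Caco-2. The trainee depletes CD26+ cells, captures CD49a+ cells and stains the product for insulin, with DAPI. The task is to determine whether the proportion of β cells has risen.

With stem-cell-derived islets, this sequence can retain δ cells along with β cells. The effect is not seen everywhere, so anyone sorting such islets should check by pairing insulin with somatostatin. The practice mixture, however, was assembled from two known lines and has no separate δ population to carry over. The ordinary insulin count therefore answers the question. Score several hundred cells from both the input and the product, divide insulin-positive cells by all DAPI+ cells, and compare the two proportions. A rise well beyond counting error demonstrates enrichment.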